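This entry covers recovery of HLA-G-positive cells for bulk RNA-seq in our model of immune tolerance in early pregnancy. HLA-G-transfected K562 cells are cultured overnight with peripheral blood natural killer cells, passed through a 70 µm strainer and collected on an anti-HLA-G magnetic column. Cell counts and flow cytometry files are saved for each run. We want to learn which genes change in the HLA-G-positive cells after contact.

Eluates from digested first-trimester villi need microscopy and size separation, because weakly HLA-G-positive syncytiotrophoblast fragments co-purify with the wanted cells. These cultures contain no villous tissue and hence no syncytiotrophoblast, so process the whole eluate normally.

1. Confirm purity and viability by flow cytometry, since leftover killer cells would contribute their own RNA.
2. Spin at 300 × g for 5 minutes at 4°C and wash in cold PBS to remove the selection buffer.
3. Spin again, aspirate and lyse immediately to limit changes in expression.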